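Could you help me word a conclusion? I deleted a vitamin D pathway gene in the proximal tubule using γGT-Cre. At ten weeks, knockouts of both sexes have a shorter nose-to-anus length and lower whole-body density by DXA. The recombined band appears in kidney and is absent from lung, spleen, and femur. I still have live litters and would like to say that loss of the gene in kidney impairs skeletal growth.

That sentence would treat the entire skeleton as genetically intact when you have tested only a limb. Vertebrae develop from somites and limb bones from lateral plate mesoderm, and γGT-Cre can delete in spine while sparing femur. Both your readouts include the spine.

Start by running the recombination PCR on lumbosacral spine from several knockouts, with cord and vertebrae separated if possible. Run kidney cortex, femur, gut, and endocrine organs alongside, plus ear for germline deletion. Check your pups' tails, radiograph even the normal-looking mice, and count wedged or fused vertebrae by genotype.

If the spine is positive, describe both readouts as potentially confounded. Build the renal argument on femoral length and density together with calcium, phosphate, and hormone levels. Then use a reporter in embryos and adults to find the recombined cells, check whether they express your gene, and confirm with another proximal tubule driver.

This concern rests on a single floxed gene, so your mice may be unaffected. Until you know, name the tissues tested and write that axial deletion remains unexcluded.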